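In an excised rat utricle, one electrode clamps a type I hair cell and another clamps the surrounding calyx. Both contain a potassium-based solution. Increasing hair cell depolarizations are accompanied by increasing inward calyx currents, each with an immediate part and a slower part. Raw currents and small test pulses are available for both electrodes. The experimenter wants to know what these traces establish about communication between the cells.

Begin with what the presynaptic electrode passes, neglecting series resistance:

I = V/Rseal + C·dV/dt + Ichannels.

With a good seal, the last two terms give capacity transients, nonlinear activation and tails. Losing the cell leaves I ≈ V/Rpipette, and positive-going commands then drive K+ from the tip. Either source of K+ produces graded inward calyx current, so grading cannot distinguish them.

The decisive test is therefore whether those two terms survive in the same unsubtracted sweeps. Require membrane transients for ±10 mV steps around −100 mV, a curved current-voltage relation with tails, and holding V/I above roughly 100 MΩ.

Two secondary tests follow. A bare resistor switches equally in both directions, predicting symmetric calyx jumps, whereas channels that open during a step make the offset jump larger. Also, without hair cell gating, the slow phase can reflect the calyx's own relaxation. Step it by +10 mV, and treat time constants agreeing within about 10% as support for artifact.

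Discard failed blocks before inferring communication. The thresholds are approximate mouse values, and the ejection mechanism is inferred.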